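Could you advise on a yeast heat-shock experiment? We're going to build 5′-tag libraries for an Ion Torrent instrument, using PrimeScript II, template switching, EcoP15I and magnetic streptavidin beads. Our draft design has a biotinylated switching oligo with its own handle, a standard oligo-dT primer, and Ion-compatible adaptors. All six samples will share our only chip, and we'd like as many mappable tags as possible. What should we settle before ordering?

Template-switching tag libraries made with an unmodified oligo-dT primer tend to include byproducts containing that primer's sequence. They arise during library preparation, so choosing Ion Torrent won't avoid them, and labeling only the switching oligo leaves them unchecked. Order 5′ biotin-TEG on both oligos to suppress them. Keep that modification in reverse transcription and on both primers of the first PCR. Your beads can then also bind poly(A)-end fragments, so amplify from the ligated adaptor and the switching oligo's handle. Gel-purify the product matching your two adaptors plus the tag, and load that.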